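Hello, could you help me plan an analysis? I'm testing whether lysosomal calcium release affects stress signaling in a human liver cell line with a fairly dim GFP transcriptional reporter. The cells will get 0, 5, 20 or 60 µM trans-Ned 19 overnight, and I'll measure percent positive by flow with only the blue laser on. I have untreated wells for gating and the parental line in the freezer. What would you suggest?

Thaw the parental line, because you need GFP-free cells at all four doses. Trans-Ned 19 may register as GFP even with UV off, so gating on untreated wells could give you a convincing, reproducible stress response made entirely of drug fluorescence.

Dose, harvest and acquire both lines identically. For each concentration, find the parental cells' 99.5th percentile and count only same-dose reporter cells against it.

The evidence behind this precaution is sparse, so overlay the parental histograms to see what happens in your line. Share one gate only if they coincide.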